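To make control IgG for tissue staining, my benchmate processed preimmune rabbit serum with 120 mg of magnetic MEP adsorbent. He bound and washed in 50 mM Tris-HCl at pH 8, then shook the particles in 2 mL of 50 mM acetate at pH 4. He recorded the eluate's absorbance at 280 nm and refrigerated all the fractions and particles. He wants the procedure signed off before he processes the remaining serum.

I held off signing, because most of his IgG is probably still in the refrigerator on those particles. He combined a dilute eluent with a 60 mg/mL slurry, and a lower pH is unlikely to make up for either choice.

My review asked for ten minutes of mixing in 6 mL of 0.5 M sodium acetate, still at pH 4. Both changes count. Tripling the volume alone would probably leave release below a fifth, and strengthening the buffer alone would bring it to around half. Together they should give nearer three quarters, with more available from a repeat elution.

Absorbance cannot confirm this, because the stronger eluent also removes more unwanted protein. He needs an albumin check by SDS-PAGE and an IgG-specific assay, with release calculated as eluate/(feed − unbound − washes).

I added that reports on this behavior are inconsistent. He should run portions of his own loaded adsorbent through 0.05–1 M acetate at 20 mg/mL, and go no stronger than his yield requires.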